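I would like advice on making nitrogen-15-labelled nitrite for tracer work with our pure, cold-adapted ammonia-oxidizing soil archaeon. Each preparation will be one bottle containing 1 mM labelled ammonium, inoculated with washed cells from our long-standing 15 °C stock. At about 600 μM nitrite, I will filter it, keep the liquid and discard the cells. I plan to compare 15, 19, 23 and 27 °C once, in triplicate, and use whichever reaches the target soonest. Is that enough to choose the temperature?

Run the comparison once and use the temperature that reaches your target first.

A first batch is a poor guide when the aim is to name a growth optimum or keep a culture going. A cold-adapted soil archaeon can produce nitrite fastest at a temperature where it then slows with every transfer. In your procedure, though, every preparation starts from the 15 °C stock and ends at the filter. Each production run is itself a first batch, so your trial measures the same thing you will later rely on. Whether the cells could continue growing afterwards has no bearing on the nitrite you collect.

1. Prepare twelve bottles of your usual medium with 1 mM ammonium, using the bottle size and liquid volume intended for production. Unlabelled ammonium is fine for this comparison and saves money.
2. Wash cells from the stock as you would for a preparation, and give every bottle the inoculum you intend to use in production.
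3. Put three bottles at each of 15, 19, 23 and 27 °C, and incubate them in the dark without shaking.
4. Measure nitrite colorimetrically against a standard curve at the start and at regular intervals. Sample often enough to have a reading on either side of 600 μM.
5. Interpolate the time at which each bottle reaches 600 μM, and average the three times at each temperature. Time to target suits your purpose because it includes any initial lag as well as the production rate. You can stop the slower sets once the winner is clear.
6. Choose the temperature with the shortest mean time, even if it is the warmest of the four.

Then set up the labelled bottle at that temperature and filter it when nitrite reaches about 600 μM.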